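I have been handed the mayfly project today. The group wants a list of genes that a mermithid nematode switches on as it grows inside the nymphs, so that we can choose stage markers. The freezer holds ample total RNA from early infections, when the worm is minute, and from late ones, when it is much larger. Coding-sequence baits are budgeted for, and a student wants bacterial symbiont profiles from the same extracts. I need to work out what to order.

A eukaryote's reads can remain full of multimapping rRNA after coding-sequence capture from total RNA, even when bacterial reads from that material are about 90% coding. I should expect just 20-30% of worm-mapped reads to count, compared with roughly half if I select poly(A) RNA first.

That matters for the marker list. The loss is greatest when the worm is scarce, and weak transcripts drop out first. A gene expressed at a steady low level could go undetected early and appear to switch on later. Normalization cannot recover an undetected transcript.

My first move is therefore to split the extracts. Worm capture gets poly(A)-selected libraries, and the student gets total RNA libraries. We have enough material to avoid sharing, though I am giving up untailed worm transcripts as markers.

Next I will design baits from the exact annotation I will quantify, because anything unbaited will be mostly absent. I will screen them against target and mayfly rRNA and remove rRNA-overlapping genes from the count table. I cannot rely on that alone, as the reason for carryover is unknown.

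My read budget is the count goal divided by both the target-mapped fraction and the coding fraction. For five million early-stage counts, guessing 0.4 mapped and taking a cautious 0.45 coding, I need about 28 million reads plus cover for duplicates. Total RNA, at a guessed 0.2 mapped and 0.2 coding, would need 125 million. The student can start from 0.9 coding.

The basis for these figures is slim and other groups' experience is mixed, so I will try the lowest-burden nymph first. I will map to every organism jointly, leave multimappers in to expose the rRNA repeats, and measure target, coding, multimapping and rRNA shares before resetting the depth.

Last, I will subsample each stage's final reads. Unless detection plateaus in the early samples, I will not interpret their zeros as genes being off.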